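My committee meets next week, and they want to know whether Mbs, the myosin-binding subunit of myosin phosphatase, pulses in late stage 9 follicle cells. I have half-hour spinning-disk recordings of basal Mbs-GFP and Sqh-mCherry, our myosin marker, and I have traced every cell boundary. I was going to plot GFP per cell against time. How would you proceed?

That plot would probably have you reporting, wrongly, that Mbs doesn't pulse. Mbs concentrates where myosin gathers while dimming elsewhere, leaving the basal total almost unchanged.

Center each cell's frames on its centroid, average Sqh over time, and put a small stationary square inside the brightest medial patch. Plot both bleach-corrected channels from that square beside your per-cell curves, each divided by its mean. Pulses in the square with a level cell average suggest redistribution. There is no proven square size, so try enlarging it. The Mbs pulses should fade as you do.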